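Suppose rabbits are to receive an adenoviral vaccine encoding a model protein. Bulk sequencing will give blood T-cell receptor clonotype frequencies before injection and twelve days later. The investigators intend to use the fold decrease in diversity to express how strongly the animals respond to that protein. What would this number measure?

Start from D = exp(−Σ p ln p), with p the clonotype frequencies. Assume that k previously negligible clones grow equally to occupy a fraction f, while the others keep their proportions. Substitution gives

ln D_after = (1−f) ln D_before + f ln k − f ln f − (1−f) ln(1−f).

No term records what the clones recognise, so the decrease cannot identify its own cause. Indeed, in female C57BL/6 mice, intramuscular non-integrating, VSV-G-pseudotyped lentiviral vector lowers diversity about tenfold with or without antigen.

For adenovirus in rabbits, that is grounds for checking. Sequence a few animals each given vaccine, matched empty vector or buffer, at baseline and day twelve, with equal RNA input and depth. Compare log10(D_after/D_before). A vaccine-only decrease supports an antigen effect, whereas one with buffer implicates handling or library preparation. A decrease shared with empty vector calls for comparing the summed frequency of clonotypes above 1% and individual β-chain V and J segments.

Count only the excess over empty vector as a response to the protein.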